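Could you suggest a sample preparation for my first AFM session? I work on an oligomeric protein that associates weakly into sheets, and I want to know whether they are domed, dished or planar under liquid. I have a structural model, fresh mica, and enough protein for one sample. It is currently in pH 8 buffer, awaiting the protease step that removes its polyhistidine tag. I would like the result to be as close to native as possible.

The customary route is to cut off the tag, but that can leave a protein unable to bind mica. The usual rescue, magnesium plus much more protein, can then hold the sheets flat and hide their curvature.

Spend your one sample on the tagged protein. Its tag and linker can suspend the sheet slightly above the surface, where it can flex.

First, find the tagged face in your model, as it will probably lie underneath. Exchange into pH 6.5 MES free of divalent ions, because histidines are almost uncharged at pH 8. Apply about 50–100 ng and watch for islands over the next hour. Should none appear, go down half a pH unit before considering magnesium. Do not crosslink, and keep successive scans separate.

Next, look for a layer somewhat taller than your model, the expected sign of tethering. Profile individual islands and compute arctan(rim rise / horizontal distance).

Report the result as shape on mica. The approach has support from only one protein family, so try a short lysine tag when you have more material.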